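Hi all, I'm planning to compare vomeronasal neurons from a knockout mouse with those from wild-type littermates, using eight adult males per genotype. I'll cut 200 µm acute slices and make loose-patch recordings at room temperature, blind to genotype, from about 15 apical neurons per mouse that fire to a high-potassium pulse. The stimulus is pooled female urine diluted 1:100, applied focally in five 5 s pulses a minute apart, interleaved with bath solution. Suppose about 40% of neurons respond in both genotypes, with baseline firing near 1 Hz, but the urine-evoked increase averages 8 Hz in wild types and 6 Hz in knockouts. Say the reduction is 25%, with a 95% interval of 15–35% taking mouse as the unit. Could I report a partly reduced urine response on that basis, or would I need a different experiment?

Let us start with the stimulus, since it could distort the size of the difference. Very dilute urine would leave us counting a few spikes against noise, while very concentrated urine could saturate both genotypes or stimulate cells through its salts. At 1:100 we are at a conventional working dilution, with responses well above the 1 Hz baseline and a resolved difference between groups. A ceiling would tend to hide a deficit rather than create one.

Could urinary potassium explain the firing that remains in the knockout? Assuming a typical 200 to 300 mM in neat urine, we add 2 to 3 mM, which bath solution does not control for. However, all our cells fire to high potassium and about 60% ignore the urine, which argues against general depolarization. A small contribution shared by both genotypes would also not produce the gap.

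Next we can consider timing. Longer or more frequent pulses give us more spikes but also more adaptation. Five seconds a minute apart allows substantial recovery, and both groups get the same schedule. If the knockout adapted more, that would still be a reduced response under this protocol. Room temperature and slice thickness are likewise shared, and loose patch leaves the cell contents intact.

Selection would worry us if the knockout pushed many cells below detection, because we would then be comparing different subsets. But about 40% respond in each group, and similar baselines give no hint of generally unhealthy cells. Requiring a potassium response simply limits our conclusion to excitable neurons.

Finally, about six responders per mouse would be thin for describing one animal, but our interval uses mice as the unit and already includes that noise. With littermates and blind recording, 15 to 35% is good evidence against both no effect and anything near complete loss.

So yes, I am confident we can report this without a different experiment. We would write that urine-evoked firing in responsive apical neurons from males was reduced by 25% (95% interval 15 to 35%) at 1:100 dilution, with similar baseline firing and a similar proportion of responding cells.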